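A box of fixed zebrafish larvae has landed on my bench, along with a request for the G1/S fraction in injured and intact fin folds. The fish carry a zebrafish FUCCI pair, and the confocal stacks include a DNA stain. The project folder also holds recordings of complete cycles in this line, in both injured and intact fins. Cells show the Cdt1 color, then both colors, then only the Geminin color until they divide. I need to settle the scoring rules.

What I need to know is how many times per cycle this line shows both colors. The axolotl construct can do so twice, because its Cdt1 probe reappears ahead of division. Fixed samples from those animals need EdU for longer than G2 plus M, after which negative double-positives count as G1/S and positive ones as G2/M.

Labs do not all see the same pattern, so color order should be checked in live cells for each construct and species. Our recordings supply that check, in the right tissue and under both conditions. Cdt1 stays off through G2 and mitosis, which leaves G1/S as the only overlap. Standard scoring will do, and I have no reason to request EdU-labeled larvae.

I'll pick out mitoses by their condensed chromatin first. Among the rest, Cdt1 alone means G0/G1, both colors mean G1/S, and Geminin alone means S/G2. Dark nuclei go in an unassigned column. For each larva, I'll report double-positives over all counted nuclei, then compare injured fins with intact ones.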